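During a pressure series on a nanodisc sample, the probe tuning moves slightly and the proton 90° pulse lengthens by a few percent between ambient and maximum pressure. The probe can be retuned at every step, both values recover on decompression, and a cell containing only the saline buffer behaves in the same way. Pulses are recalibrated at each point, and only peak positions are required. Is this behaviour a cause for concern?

No, this is normal. Pressure changes the dielectric constant and conductivity of saline buffer, which shifts the tuning and slightly lengthens the pulse. Your buffer control and the recovery on decompression both support that explanation, and neither change affects peak positions.

Carry on retuning and recalibrating at each point, after allowing five to ten minutes for the heat of compression to dissipate, since a temperature offset would move your peaks.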